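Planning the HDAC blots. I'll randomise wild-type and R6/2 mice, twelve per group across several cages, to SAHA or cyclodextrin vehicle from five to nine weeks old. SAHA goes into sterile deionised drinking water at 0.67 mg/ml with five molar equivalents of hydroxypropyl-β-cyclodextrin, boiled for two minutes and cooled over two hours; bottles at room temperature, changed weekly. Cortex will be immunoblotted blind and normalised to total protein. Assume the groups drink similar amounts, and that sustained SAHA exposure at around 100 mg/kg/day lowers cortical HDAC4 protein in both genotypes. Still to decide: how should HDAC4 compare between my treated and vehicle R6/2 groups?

HDAC4 should be lower with SAHA, since a 20 g mouse drinking roughly 3 ml daily receives about 100 mg/kg/day. That could fail if much of the drug precipitated or broke down during each bottle's week. However, the fivefold excess of cyclodextrin is there to keep it dissolved, and hydroxamic acids hydrolyse slowly at room temperature without strong acid, base or enzymes. Sterile deionised water offers little to attack it, and weekly replacement prevents losses from building up over the month. A small decline would leave exposure near the target. I expect less cortical HDAC4, relative to total protein, in treated R6/2 mice than in vehicle R6/2 mice.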